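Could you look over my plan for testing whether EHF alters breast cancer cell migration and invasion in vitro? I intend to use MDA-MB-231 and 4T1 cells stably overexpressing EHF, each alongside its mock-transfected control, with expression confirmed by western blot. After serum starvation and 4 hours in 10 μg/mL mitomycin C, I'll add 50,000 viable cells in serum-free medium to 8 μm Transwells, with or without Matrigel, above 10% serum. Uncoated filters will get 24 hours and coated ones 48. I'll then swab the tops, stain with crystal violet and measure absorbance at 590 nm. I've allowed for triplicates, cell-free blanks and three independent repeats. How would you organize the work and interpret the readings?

Crystal violet measures the cell material beneath the filter, so the first consideration is whether unequal growth could imitate unequal movement. Mitomycin C crosslinks DNA, and four hours at 10 μg/mL should produce an arrest that outlasts both assays. A spurious 1.5-fold difference would require about 0.6 extra population doublings in one line, which is unlikely after this treatment and serum starvation. Residual division is therefore a minor concern.

Unequal survival or cell enlargement after mitomycin could also affect staining, particularly at 48 hours. Loading equal viable numbers and treating both lines identically limits this, so only a substantial EHF-specific response would mislead. A parallel plate of the treated cells, stained at 24 and 48 hours, would show any such difference, and photographing the filters confirms that absorbance follows cell number.

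To organize the work, confirm EHF expression at the passages used, then run each overexpressing line beside its own control at similar confluence. Wash out the mitomycin, count viable cells, and seed coated and uncoated inserts from the same suspension, using one Matrigel lot. Swab, fix, stain and wash uniformly, photograph the undersides, and elute in a fixed volume for reading within the linear range. Subtract the matching coated or uncoated blank, since Matrigel retains dye, and express each repeat's mean relative to its mock control.

The plan is sound as it stands. Consistently lower absorbance with EHF means reduced migration on uncoated filters and reduced invasion on coated ones, while higher absorbance means the reverse. Similar changes in both suggest a general motility effect, whereas a change confined to, or much larger with, Matrigel suggests an invasion-specific contribution. Because the incubation times differ, compare those effects qualitatively. Agreement between MDA-MB-231 and 4T1 would support an in vitro effect of EHF overexpression in both backgrounds.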